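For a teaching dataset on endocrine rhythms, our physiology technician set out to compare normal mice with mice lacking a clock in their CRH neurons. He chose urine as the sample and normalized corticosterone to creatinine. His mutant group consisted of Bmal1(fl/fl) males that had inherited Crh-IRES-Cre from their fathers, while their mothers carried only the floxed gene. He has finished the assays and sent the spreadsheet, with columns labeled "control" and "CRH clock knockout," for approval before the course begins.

Rebuild the knockout group with two Cre copies, and relabel the present animals as Cre heterozygotes. Inheritance from one parent supplies one copy, which can leave BMAL1 in CRH neurons of the paraventricular nucleus and preserve corticosterone cycling. Students could learn that the clock is unnecessary from mice that still have it.

He should pair Crh(Cre/+); Bmal1(fl/fl) males and females, type the pups for wild-type and knock-in Crh, and keep the one in four that are Crh(Cre/Cre). The dataset also needs Crh(Cre/Cre); Bmal1(+/+) mice, which separate effects of the insertion from effects of losing Bmal1. Abnormalities in that group would rule out this design.

Because support is slim and reports from other labs conflict, the knockout label must rest on his own staining. He should compare CRH and BMAL1 labeling at both Cre doses, confirming that loss spares neighboring cells and that CRH neuron numbers are normal.

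New samples should be collected in constant darkness and displayed mouse by mouse, so that students can distinguish weak rhythms from poorly aligned ones.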